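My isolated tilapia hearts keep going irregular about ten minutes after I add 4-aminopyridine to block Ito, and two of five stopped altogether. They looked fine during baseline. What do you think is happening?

Most likely the 4-AP is blocking IKr. It does so at millimolar concentrations, and teleost hearts generally rely on IKr and have little Ito, so you can get afterdepolarisations, AV block and arrest.

Check pH first, though, because 4-AP is basic and can push saline well alkaline. Readjust it after adding the drug. The other candidate is acetylcholine release from intracardiac nerves, which 1 µM atropine should prevent.

Next time, record an electrogram while stepping through 0.1, 0.3, 1 and 2 mM, washing out at the first irregularity, and run a drug-free heart to exclude rundown. QT prolongation that is mimicked by 1 µM E-4031 points to IKr. Pacing helps if the pacemaker alone is failing, but to establish whether tilapia has Ito, patch isolated myocytes.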